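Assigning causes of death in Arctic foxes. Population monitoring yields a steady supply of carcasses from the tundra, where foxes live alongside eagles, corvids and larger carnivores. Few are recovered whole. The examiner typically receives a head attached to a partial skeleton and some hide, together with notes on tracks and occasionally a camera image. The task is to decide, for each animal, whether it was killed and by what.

The customary approach identifies a killer from wounds that bled, but birds can strip a fox within hours and destroy those wounds, so eagle kills are undercounted. Evidence may persist in the mouth, because a fox that fights back can retain its attacker's feathers.

1. Examine the mouth before disturbing the head further. Note jaw closure and search as far back as the throat. Photograph feathers in position, extract them with clean forceps and store them dry, separate from other feathers. Obtain an identification, as prey birds and scavengers are also possible sources.
2. Take DNA samples from wound margins, then skin the head, neck and forequarters. Seek talon punctures on the upper neck and shoulders regardless of whether the skull is damaged.
3. Treat severed ribs as evidence of feeding. Eagles can produce them, so require tooth marks before inferring a mammal.

Hemorrhagic talon wounds support eagle predation. Eagle feathers inside the mouth make it probable when no other killer is indicated, although their absence excludes nothing. Feeding signs alone are classed as undetermined. These criteria are provisional, so verify them against site evidence and present totals with and without the probable class.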